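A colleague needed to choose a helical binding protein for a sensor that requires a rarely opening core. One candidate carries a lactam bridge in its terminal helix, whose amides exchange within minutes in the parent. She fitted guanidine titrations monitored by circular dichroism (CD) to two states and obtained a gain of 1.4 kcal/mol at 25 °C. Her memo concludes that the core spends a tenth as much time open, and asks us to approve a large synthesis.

Hold the order until core exchange has been measured, and budget for little improvement. The bridge sits in a labile helix. Securing that helix can shift the CD curve while barely affecting core opening, and the overlapping transitions can still fit two states well. Tenfold is therefore a likely ceiling.

Follow both proteins in D2O under matched conditions, after checking for self-association. Use one schedule, concentrated between a quarter of the parent's core half-life and three half-lives, with a few late points. Aim for rates precise to about 5%, since the difference may be only tens of percent.

Calculate protection factors as PF = k_intrinsic/k_observed. When reclosing outpaces chemical exchange (EX2), ΔΔG = RT ln(PF_variant/PF_parent). Base the purchase on the most protected amides alone. Early spectra may reveal larger effects beside the bridge, but those do not meet the sensor's requirement.

Evidence for this kind of discrepancy is limited, so let the measured core ratio decide, and apply no fixed discount to her number.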